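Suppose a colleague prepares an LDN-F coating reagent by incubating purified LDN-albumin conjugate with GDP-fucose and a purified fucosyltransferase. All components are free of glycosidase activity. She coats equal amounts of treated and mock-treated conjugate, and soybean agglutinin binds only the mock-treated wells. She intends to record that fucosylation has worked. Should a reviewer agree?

This signal arises when the lectin binds exposed GalNAc, so it fades when that sugar is either masked or absent. The ambiguity matters during transient expression in Nicotiana benthamiana, where a fucosyltransferase construct can yield many fucosylated branches lacking GalNAc.

Her acceptor, however, enters the tube with GalNAc already attached, and nothing in the mixture can remove it. Equal coating also excludes a shortage of conjugate. The lost binding therefore does indicate fucosylation. The reviewer should accept her entry and let her proceed with the reagent.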